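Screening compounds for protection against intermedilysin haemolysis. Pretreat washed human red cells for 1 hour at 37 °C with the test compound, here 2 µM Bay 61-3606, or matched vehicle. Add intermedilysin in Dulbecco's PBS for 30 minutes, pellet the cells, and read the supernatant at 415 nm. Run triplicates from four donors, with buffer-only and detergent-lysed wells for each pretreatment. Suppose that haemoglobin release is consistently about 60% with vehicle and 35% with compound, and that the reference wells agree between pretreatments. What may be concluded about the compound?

Haemoglobin release falls by 25 percentage points, a relative reduction of about 40%. The vehicle value is well below complete lysis, so the assay is in a range where protection can be seen.

The first question is whether the compound changes the reading without changing lysis. It would have to suppress the haemoglobin signal by about two fifths, and quenching or alteration of haemoglobin on that scale should also appear in the detergent-lysed wells. Those agree between pretreatments. The matching buffer-only wells likewise exclude appreciable absorbance from the compound or lysis during pretreatment. An optical artefact is therefore very unlikely.

The second question is whether the protection arises through something other than Syk, the intended target of Bay 61-3606. General membrane stabilisation by amphiphilic drugs usually needs higher concentrations than 2 µM, so it is not the leading explanation, although detergent lysis is too harsh to test it. Effects on other kinases, toxin binding or pore assembly also remain possible. Any of these would still mean that fewer cells lysed, however, which is exactly what the screen is intended to detect. They bear on the mechanism without undermining the hit.

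It may be concluded that a one-hour pretreatment with 2 µM Bay 61-3606 partially protects washed human red cells against intermedilysin, reducing haemolysis from about 60% to 35% at this toxin dose and at 30 minutes, consistently across four donors. The result is compatible with a contribution from Syk but does not establish one. A concentration series and a longer time course would show potency and whether lysis is prevented or delayed, while a structurally unrelated Syk inhibitor and a toxin-binding measurement would begin to address the mechanism.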